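A plankton species can appear to switch feeding mode with the seasons when its RNA is identified with one reference database, yet show no switch with another. Gaps in a reference probably masquerade as silent genes. Resampling the reads cannot detect this, because a check made within one analysis inherits that analysis's distortions.

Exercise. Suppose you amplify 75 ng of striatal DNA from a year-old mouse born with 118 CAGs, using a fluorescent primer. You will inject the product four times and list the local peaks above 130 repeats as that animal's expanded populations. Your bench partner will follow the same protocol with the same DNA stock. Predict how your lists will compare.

Solution. Reinjection corresponds to resampling reads, and the PCR to the database, since it determines what is available to be measured. Each of you should get four consistent traces, yet your lists are likely to disagree. Either alone could present chance bumps as populations. Unlike the plankton result, this one can change without any change of method.

Local expanded peaks vary in position and height from PCR to PCR despite an input of roughly 10,000 genomes. Direct evidence is sparse, but one possible reason is that few templates amplify. If only 1% did, a peak holding 5% of the material would rest on five molecules.

Set up at least three to five independent reactions per animal. Normalise each trace by its area, match the peaks, and report their mean positions and heights, standard deviations and detection counts. Flag any that appear inconsistently or vanish on averaging.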